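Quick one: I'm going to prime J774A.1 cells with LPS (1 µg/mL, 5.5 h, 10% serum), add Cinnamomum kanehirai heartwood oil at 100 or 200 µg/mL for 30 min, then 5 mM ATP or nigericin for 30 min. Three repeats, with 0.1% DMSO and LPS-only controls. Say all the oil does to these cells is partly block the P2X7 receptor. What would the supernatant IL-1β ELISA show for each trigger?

If this misled me despite good DMSO and LPS-only controls, I would first suspect that the oil had killed cells, since neither control contains oil. That can happen with essential oils at these concentrations, but it would take substantial damage within an hour and should affect both triggers. Here the oil is assumed only to block P2X7, so toxicity is excluded, although LDH release from oil-treated, untriggered wells would check that in practice.

I also wonder whether 5 mM ATP could overwhelm a partial block. It could shrink the effect of a weak competitive antagonist, but P2X7 needs high ATP concentrations, and calcium and magnesium in the medium reduce the free agonist. I would not expect enough excess to erase the inhibition.

ATP needs P2X7 to drive the potassium efflux that activates NLRP3, whereas nigericin carries potassium across membranes itself and bypasses the receptor. Priming is essentially complete before the oil arrives.

I therefore expect ATP-induced IL-1β to fall partway, probably further at 200 than at 100 µg/mL, while staying above the low LPS-only baseline. Nigericin-induced IL-1β should remain about the same as its DMSO control at both doses.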